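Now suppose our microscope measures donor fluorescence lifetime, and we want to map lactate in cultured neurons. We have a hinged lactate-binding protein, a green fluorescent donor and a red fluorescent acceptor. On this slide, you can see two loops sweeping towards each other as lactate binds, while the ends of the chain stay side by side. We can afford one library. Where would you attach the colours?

I would start at the ends. Lifetime reports the same transfer as an emission ratio, through E = 1 − τ(sensor)/τ(donor alone), and transfer depends on orientation as well as distance. Stationary ends can therefore work, probably by turning the fluorophores, whereas two bulky loop insertions may jam the hinge or disrupt folding. So make terminal fusions, cross all your native and circularly permuted donors and acceptors, and look for reversible lifetime shifts with lactate in either direction. The supporting evidence is slim, so if your screen finds nothing, try exposed loops.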